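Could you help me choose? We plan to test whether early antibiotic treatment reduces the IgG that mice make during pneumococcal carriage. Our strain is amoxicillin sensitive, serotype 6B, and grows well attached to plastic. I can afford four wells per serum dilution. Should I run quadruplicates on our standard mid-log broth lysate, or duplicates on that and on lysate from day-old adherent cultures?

Your options differ in how closely the test material resembles what the animal saw. Microbes change composition as they change lifestyle, and replication cannot recover antibodies whose targets are missing from the well.

In the nose, your strain lives in aggregates and biofilms, which broth cells probably represent poorly. Quadruplicates could give you a precise underestimate in both groups, and might make treatment seem irrelevant.

Take the second option. With a good biofilm former, carriage antibodies react more strongly with biofilm lysate, and broth alone can mask a group difference. Confirm the attachment with crystal violet, wash the 24-hour layer gently twice, and lyse both preparations the same way. Coat each at 2 µg/mL, check that naive sera stay low, and look at both results before deciding that treatment has no effect.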